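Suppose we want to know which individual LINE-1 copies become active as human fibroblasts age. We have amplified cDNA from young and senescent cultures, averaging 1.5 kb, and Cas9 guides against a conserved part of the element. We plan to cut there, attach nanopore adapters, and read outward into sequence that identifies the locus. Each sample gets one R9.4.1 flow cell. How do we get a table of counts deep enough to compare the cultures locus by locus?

Your instinct will be to borrow the genomic recipe: dephosphorylate, cut, tail and ligate. Your table would be sparse, because over half the available pores would hold adapter. Phosphatase spares 3′ hydroxyls, which short cDNA has in abundance. They apparently join one adapter strand, carrying useless adapter through cleanup.

So cap them first. Give 2 µg of cDNA 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer for two hours at 37 °C. Heat at 75 °C for 20 minutes and bead-purify. Now dephosphorylate, inactivate the phosphatase, and cut. Cas9 clings to one cut end, so digest it with a thermolabile protease, and inactivate that before tailing and ligating. Digestion buys roughly fourfold more data, and with capping the gain can reach tens of times.

The evidence is narrow and does not cover newer chemistries, so watch your first half hour. Adapter occupancy should almost disappear. If it persists, suspect incomplete capping, and do not mistake an undersampled locus for a silent one.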